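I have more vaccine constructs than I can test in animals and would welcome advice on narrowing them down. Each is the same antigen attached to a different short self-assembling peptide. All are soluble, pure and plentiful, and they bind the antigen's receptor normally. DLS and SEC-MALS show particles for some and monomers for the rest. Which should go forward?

Take some of each kind, covering different peptide types. A fusion that looks monomeric by both methods can still be substantially more immunogenic than unfused antigen, so require assembly only if your product or epitopes demand it.

Give extra credit for slightly slower dissociation from immobilized receptor across about six replicates, or for longer lymph node retention followed through at least 72 hours, each relative to unfused antigen. These hints are unvalidated and should exclude nothing. Decide by immunizing alongside unfused antigen at matched dose and adjuvant, then comparing titers and neutralization.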